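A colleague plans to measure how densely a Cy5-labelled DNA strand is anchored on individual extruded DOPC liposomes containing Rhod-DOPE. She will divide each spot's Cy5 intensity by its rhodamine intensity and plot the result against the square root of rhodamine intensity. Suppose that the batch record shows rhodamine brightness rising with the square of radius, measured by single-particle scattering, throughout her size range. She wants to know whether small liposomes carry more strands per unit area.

The plan is sound. It requires rhodamine to be proportional to area, and the batch record supplies exactly that relationship, using radii that don't depend on the dye.

The same arithmetic goes wrong in MC3 mRNA nanoparticles formed at pH 3.0 with premixed Rhod-DOPE. There the fluorescence follows volume, so the ratio of mRNA to rhodamine stays nearly level with size, and square roots exaggerate differences in radius. Those particles call for a cube root, with 0.35 mol% Atto-488-DMPE-PEG replacing half of the 0.7 mol% DMPE-PEG when area is wanted. Sharing a dye with that system is no reason to override a direct calibration of her own liposomes. Taking a cube root here would shrink a true twofold radius difference to about 1.6-fold.

She can proceed as follows:

1. Tether the liposomes at low density, rinse off unbound DNA and image both channels at fixed settings, avoiding detector saturation.
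2. Find liposomes in the rhodamine channel, so that those with few strands are included, and integrate both signals at each position.
3. Subtract local background, and apply the usual corrections for uneven illumination and bleed-through.
4. Divide Cy5 by rhodamine to obtain relative strands per unit area.
5. Divide rhodamine by its median and take the square root to obtain relative radius. A spot at four times the median brightness has twice the median radius.
6. Group the liposomes by radius and compare strand density between groups, across replicate chambers.

A level plot will mean that coverage is independent of size, while higher values at small radii will mean that small liposomes carry more strands per area. She needs no additional label or calibration, and should go ahead with the ratio and square root as planned.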